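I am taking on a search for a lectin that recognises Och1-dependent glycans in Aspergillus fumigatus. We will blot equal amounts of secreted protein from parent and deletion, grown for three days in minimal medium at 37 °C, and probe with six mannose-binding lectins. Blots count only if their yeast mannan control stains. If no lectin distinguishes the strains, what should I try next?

Dead lectins would be most people's first thought, but the mannan control excludes them on any accepted blot.

What bothers me is that my supposed positive sample comes from one no-frills condition. A difference that emerges only under some demand or signal will escape any detector while that trigger is absent. Muscle weakened by steroids in zebrafish larvae can stain normally until warming sets the animals swimming, probably because idle fibres are never pulled hard enough to detach.

My equivalent of the idle larva is the parent culture. In minimal medium it lacks detectable Och1-dependent glycans, probably because the gene isn't induced. Buying more lectins could mean discarding one useful probe after another for failing to bind something that isn't there.

So I will change the cultures first. The parent does make these glycans in Sabouraud broth. I will grow both strains in both media, keeping three days at 37 °C, and add a complement with och1 under the constitutive gpdA promoter, which should supply the product in either. Because lectins might bind broth components, I will use one batch and process it uninoculated as well. Then I will profile the released glycans, looking for peaks shared by parent and complement but absent from deletion and blank, and retest the six lectins on material confirmed to contain them.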